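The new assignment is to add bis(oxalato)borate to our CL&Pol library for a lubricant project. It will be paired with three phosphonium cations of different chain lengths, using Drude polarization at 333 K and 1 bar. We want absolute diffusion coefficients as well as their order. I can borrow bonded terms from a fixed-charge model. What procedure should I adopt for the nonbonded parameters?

Sketching the ion, I notice that its centre has almost no exposed surface. A quantity that hardly affects the fitted data is hardly determined by them, so a charge fitted there could be well off while the outer potential looks excellent. Letting the surroundings polarize might make that hidden error matter.

My concealed atom is boron, behind four oxygens. Boron is also concealed in tetracyanoborate, whose phosphonium salts misbehave, possibly for this reason. CHELPG charges pass in the nonpolarizable liquid, but with Drudes the anions bunch together and diffusion falls to roughly a quarter to a seventh of what it should be. The cure there is atomic dipole moment corrected Hirshfeld (ADCH) charges, with Lennard-Jones scaling applied solely between cation and anion. Cation trends survive the fault, so my three liquids might be correctly ordered and all too slow.

I can't assume that either the fault or the cure transfers. I'll calculate CHELPG and ADCH charges from one optimized wavefunction, symmetrize each set to a total of −1, and only then add Drudes. Both models will use the same cation and the same cation–anion scaling.

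For each, I'll check whether close anion contacts increase over the fixed-charge model, and compare density and diffusion with measurements. If diffusion data are lacking, I'll check the ranking against a related liquid of known viscosity before admitting either set to the library.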